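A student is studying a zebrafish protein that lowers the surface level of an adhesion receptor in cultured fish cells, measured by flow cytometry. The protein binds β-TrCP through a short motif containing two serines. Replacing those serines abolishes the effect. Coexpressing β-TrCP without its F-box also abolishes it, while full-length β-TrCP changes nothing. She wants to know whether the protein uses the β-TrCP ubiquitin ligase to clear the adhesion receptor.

**Question 1. What has she established?**

The activity requires an intact motif and is blocked by a motif-binding fragment. Mutation destroys the docking site and the fragment covers it, so either could exclude some other partner. The full-length control does not settle this, because it might release the site while the fragment stays bound.

**Question 2. How should she test the ligase itself?**

She should remove endogenous β-TrCP while leaving the motif available. The last step carries the most weight.

1. Deplete the β-TrCP paralogs singly and together with independent siRNAs, and quantify each loss, preferably as protein.
2. Check that a known β-TrCP-dependent process, ideally using the same motif, fails in those cells.
3. In each condition, divide staining with her protein by staining without it, since depletion can shift the baseline.
4. Compare that ratio with one, meaning no activity, and with the control-siRNA ratio, meaning full activity.
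5. Measure adhesion, surface receptor and total receptor separately.
6. Knock out all β-TrCP paralogs, compare wild-type protein with the serine mutant in those cells, and repeat after adding β-TrCP back.

**Question 3. How should she read the outcomes?**

If knockout brings the wild type down to the mutant's activity and add-back restores it, the motif-dependent activity needs the ligase in these cells. If the wild type still outperforms the mutant, a ligase-independent role for the motif is supported.

Loss of activity after siRNA supports dependence, subject to rescue with siRNA-resistant β-TrCP. Surviving activity should be reported as "persists after knockdown," along with any reduction. Even when the control process fails, enough ligase may remain for her protein.

This reasoning comes from one protein, HIV-1 Vpu, in a few cell lines, and laboratories disagree about it. She needs to check the answer in her own fish cells.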